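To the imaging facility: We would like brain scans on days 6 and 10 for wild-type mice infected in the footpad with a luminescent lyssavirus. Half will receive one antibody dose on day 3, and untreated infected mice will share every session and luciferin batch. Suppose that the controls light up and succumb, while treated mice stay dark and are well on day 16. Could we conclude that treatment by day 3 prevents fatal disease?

Bad substrate is the usual suspect in a dark scan, but bright controls would rule it out. Our concern is that you would look in one place, for a short time, under a treatment that doesn't last. Something contained elsewhere can keep growing and arrive once containment weakens. Here virus could persist in the foot and reach the brain after your last scan, so you might report prevention when you had shown only delay.

That can happen after one dose even in wild-type mice. Signal can climb two to three weeks after dosing, and some deaths come over two months after infection. It isn't seen consistently across labs, so check by booking foot, spine and brain scans over about four months, followed by quantitative RT-PCR on survivors' brains.

"By day 3" also assumes that earlier doses work at least as well. They usually do, but a small amount of evidence disagrees, so add a group for each day you want to claim and follow it equally long.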